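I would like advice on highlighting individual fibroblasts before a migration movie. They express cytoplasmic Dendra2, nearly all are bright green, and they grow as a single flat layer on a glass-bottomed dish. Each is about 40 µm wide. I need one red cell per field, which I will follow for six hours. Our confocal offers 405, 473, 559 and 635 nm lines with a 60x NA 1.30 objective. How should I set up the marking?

Use ordinary 405 nm conversion. Violet light causes trouble when other expressing cells lie above or below the target, because it converts protein throughout the illumination cone. That is when primed conversion with simultaneous blue and red light is worth setting up. Your fibroblasts form one layer, so the cone passes through only glass, the chosen cell and medium.

1. Record green and red images first to establish the background.
2. Draw a small region near the middle of the cell, well away from its edges, so that adjacent cells stay out of the beam.
3. Scan it briefly at low 405 nm power, then look at the red channel with 559 nm excitation.
4. Repeat until the cell is easy to recognize. Cytoplasmic Dendra2 will diffuse out of the scanned region and fill it.
5. Confirm that the surrounding cells remain green, and start the movie.

Use a spare dish to choose the smallest dose that remains visible for six hours, and check that marked cells move like unmarked ones.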